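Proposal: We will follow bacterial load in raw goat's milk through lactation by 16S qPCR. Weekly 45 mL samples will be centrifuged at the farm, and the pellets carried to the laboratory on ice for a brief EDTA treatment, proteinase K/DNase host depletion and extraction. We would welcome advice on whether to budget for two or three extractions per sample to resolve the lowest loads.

Review: The number of replicates depends on an earlier choice, which is to compact the sample before clearing its matrix. Material consolidated in this way can resist later treatment. Any resulting loss recurs in every tube, and averaging cannot restore it.

In cow's milk, an untreated spin clots casein with the cells, probably hindering proteinase K. Briefly treating that pellet yields three- to fourfold less signal than adding EDTA beforehand. Goat's milk is also rich in casein, so I suspect that your lowest loads could sink toward the blanks. Its casein composition differs, however, and the effect is unestablished there.

Spend the first extractions on testing EDTA addition before the farm spin. Divide one milk into replicate 45 mL aliquots, and give half 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE. Spin everything at 13,000 × g for 20 minutes at 4 °C, and treat the other half as proposed. If early addition prevents clotting and lowers Ct, adopt it from the first week, and choose the replicate number from that method's scatter.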